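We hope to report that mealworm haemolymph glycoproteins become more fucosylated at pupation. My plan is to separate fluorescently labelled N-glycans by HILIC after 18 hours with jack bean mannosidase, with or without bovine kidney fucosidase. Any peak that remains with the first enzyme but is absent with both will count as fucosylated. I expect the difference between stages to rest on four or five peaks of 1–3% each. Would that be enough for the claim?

No, because your rule could count glycans that have no fucose. In tsetse saliva, small GlcNAc-terminated peaks give exactly that pattern in overnight digests, probably through trace β-N-acetylglucosaminidase in the kidney enzyme. For mealworms and your enzyme lot, this is a risk to check: a rise in GlcNAc-capped glycans at pupation could pass for a rise in fucosylation.

Take three more aliquots from each stage. Digest the first with Streptococcus pneumoniae β-N-acetylglucosaminidase alone (10 μL, 50 mM sodium acetate, 37°C, 16 hours), and run the second undigested beside it. Any candidate removed by this enzyme has terminal GlcNAc.

Send the third, also undigested, for mass spectrometry. This matters most for your claim, since finding terminal GlcNAc doesn't exclude fucose elsewhere on the molecule. Fit a composition to each candidate, with fucose adding 146 Da and GlcNAc adding 203 Da, and use MS/MS where the fit is ambiguous.

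Sum only the peaks whose compositions include fucose, and report an increase at pupation if it holds in those sums.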